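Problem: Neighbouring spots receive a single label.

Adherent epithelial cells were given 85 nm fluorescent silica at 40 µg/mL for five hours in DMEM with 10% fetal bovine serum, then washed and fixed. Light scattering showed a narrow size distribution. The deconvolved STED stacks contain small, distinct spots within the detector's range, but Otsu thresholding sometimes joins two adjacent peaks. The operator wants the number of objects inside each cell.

Apply a watershed to separate the touching spots at the intensity dip between them, then count objects lying completely inside the filled membrane outline. This step can fail after serum-free exposure, when even well-dispersed silica may form micrometre-sized clumps on cells, saturating the detector and leaving no dips. Here the medium contained serum, and the cell images show distinct, unsaturated peaks. There is no reason to repeat the exposure. Process the existing stacks as usual and report objects per cell.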